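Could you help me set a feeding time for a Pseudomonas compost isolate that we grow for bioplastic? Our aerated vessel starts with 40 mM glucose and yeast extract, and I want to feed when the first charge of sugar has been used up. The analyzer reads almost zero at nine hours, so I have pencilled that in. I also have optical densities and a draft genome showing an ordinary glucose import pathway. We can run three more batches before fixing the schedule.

Measure gluconate alongside glucose, and set the feeding time from their sum. Pseudomonads can oxidize glucose to gluconate that stays in the broth. It keeps all six carbons but is invisible to your analyzer, so most of the first charge might still be there at nine hours.

Do this even if your draft genome lists no glucose dehydrogenase. Burkholderia lacking that annotation can accumulate around 30 to 90 percent of the supplied glucose as gluconate, depending on colony variant, and consume it afterward. The basis for that range is narrow, and your isolate needs its own measurements.

1. Save uninoculated medium, then collect cell-free supernatant from each batch from early growth into stationary phase. Sample closely on either side of nine hours, since a final sample could miss the whole rise and fall.

2. Run separate enzymatic assays for glucose and gluconate on each sample. Check for 2-ketogluconate too, which some pseudomonads release.

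3. Add the three concentrations in mM to obtain S. Net sugar carbon consumed is 6 × [S(0) − S(t)] mmol/L. If you found no glucose, 26 mM gluconate and 4 mM 2-ketogluconate, the cells would have consumed only 60 of the 240 mmol/L of sugar carbon supplied.

4. Plot each compound and S against growth. Use the scatter among batches to decide when S really starts falling, and schedule the feed for when it approaches zero.

5. Check that the biomass is plausible for the carbon removed, counting amino acids and organic acids from the yeast extract. Some consumed carbon will have gone to respiration and other secreted products.

If oxidation products prove negligible throughout growth, you can reasonably run this process from the analyzer alone.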